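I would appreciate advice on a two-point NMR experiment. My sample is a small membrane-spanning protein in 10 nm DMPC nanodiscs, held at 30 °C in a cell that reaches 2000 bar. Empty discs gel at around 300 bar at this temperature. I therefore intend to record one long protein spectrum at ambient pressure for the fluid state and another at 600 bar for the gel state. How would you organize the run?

Both spectra would probably describe fluid discs. An embedded protein disturbs much of the lipid in so small a disc and can postpone gelation by 600–650 bar. Adding that to your empty-disc value predicts a midpoint of 900–950 bar. Keep 30 °C, since it centers the transition in your range.

That offset comes from a single system, and its size or sign may differ in yours. Begin with proton spectra of loaded and empty discs at 100 bar intervals, waiting 15 minutes at each. Locate the sigmoidal inflection in acyl-chain intensity. Check that slight warming raises its pressure and that a low-melting unsaturated analog removes it.

Place your long acquisitions on the plateaus either side of the loaded-disc transition, perhaps at ambient pressure and 1500 bar. Describe the upper state as gelled outer lipid with a probably fluid-like layer beside the protein, since simulations indicate that the two innermost shells remain disordered. If protein peaks weaken there, search for new partner peaks before attributing the loss to relaxation.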